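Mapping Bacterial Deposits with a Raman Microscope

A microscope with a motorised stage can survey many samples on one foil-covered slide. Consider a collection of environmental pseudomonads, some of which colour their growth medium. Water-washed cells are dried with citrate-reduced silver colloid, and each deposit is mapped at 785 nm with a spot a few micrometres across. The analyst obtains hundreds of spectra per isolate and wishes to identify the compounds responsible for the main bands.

The customary approach is to fit the maps with nucleobase references alone, on the grounds that washing removed any pigment. This can misidentify the largest contributor. Drying kills most cells and appears to release their contents, including metabolites that would normally be secreted. A finer laser spot does nothing to prevent this.

Nor does broth colour predict the result. In *Pseudomonas aeruginosa*, pyocyanin may dominate late exponential cells while being insignificant both earlier and in blue-green stationary cultures. Growth phase and the choice of references therefore deserve the most attention.

1. Inoculate at optical density 0.15. Harvest in early exponential, late exponential and stationary phases, at roughly 3, 6 and 24 hours.
2. Bring each harvest to optical density 0.3 and verify by plating. Loading can alter the pattern, probably through competition for silver sites, and normalisation cannot undo that.
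3. Wash the cells from 1 mL three times in water, add 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
4. Average many positions on the dried ring, because one small spot is unrepresentative.
5. Compare the complete average with pigment and nucleobase standards on the same colloid. Guanine-, adenine- and uracil-related bands fall near 663, 735 and 799 cm⁻¹. Pyocyanin is usually quoted near 1350, 1560 and 1600 cm⁻¹.
6. Measure blank colloid, sterile medium, filtered final wash, and supernatant from an undried mixture of cells and colloid. Bands unique to dried cells point to release during drying.
7. Collect triplicates on three days, and adopt a harvest time that reproducibly shows the required features.

The supporting evidence is narrow, and the pigment's intracellular origin has not been measured directly. Some producers give nucleobase bands instead, so repeat the series for each isolate, medium and inoculum.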